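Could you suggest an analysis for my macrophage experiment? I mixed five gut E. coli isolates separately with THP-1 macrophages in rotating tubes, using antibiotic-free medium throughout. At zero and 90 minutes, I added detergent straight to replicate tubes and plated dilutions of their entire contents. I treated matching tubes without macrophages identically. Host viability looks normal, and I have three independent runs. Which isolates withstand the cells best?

Most people would first divide the final colony count by the starting count and compare that with the bacteria-only control. That is the right approach here.

Such ratios can mislead when macrophages sit in gentamicin and only their lysate is plated. Bacteria that come out alive then die in the drug, and the macrophages get the credit. Your tubes contained no antibiotic, and you sampled cells and medium together, so a living bacterium counts wherever it ended up. You need no separate measurement of release.

1. Convert colonies to colony-forming units per tube, allowing for dilution and plated volume.
2. For each isolate and run, divide the 90-minute count by the starting count.
3. Divide that ratio by the corresponding ratio without macrophages, to allow for differences in growth.
4. Average the log ratios across runs, and rank the isolates with confidence intervals, treating each run as one replicate.

Describe the result as net survival in the presence of macrophages over 90 minutes. The highest value marks the isolate they restrained least.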